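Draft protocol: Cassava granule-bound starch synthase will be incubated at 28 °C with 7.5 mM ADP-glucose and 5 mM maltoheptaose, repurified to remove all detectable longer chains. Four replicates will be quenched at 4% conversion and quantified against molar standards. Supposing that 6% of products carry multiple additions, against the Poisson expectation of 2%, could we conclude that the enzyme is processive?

Comments: Longer oligomers in the stock would be the usual objection, but repurification answers it.

The inference also treats one substrate as representative of everything made from it. A released product that is preferred over its parent gets picked up again disproportionately, which resembles never having been released.

A threefold preference for the eight-unit product (DP8) over your DP7 would explain the entire 6%. The barley enzyme has about that preference, unexplained, at just the length where it also starts to look processive. Cassava may not share it, but you risk announcing a mechanism on the strength of a rate difference. DP7 alone cannot decide, so amend the protocol:

1. Screen all available lengths for a rate jump, using 10 mM acceptor and 1 mM ADP-glucose.
2. Run time courses on maltotriose and on DP8 or longer, at or beyond any jump.
3. Compare both, at equal glucose incorporation, with a distributive model using measured subsaturating rates.
4. Extrapolate the long acceptor's multiple-addition fraction to zero conversion, and require a positive intercept.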